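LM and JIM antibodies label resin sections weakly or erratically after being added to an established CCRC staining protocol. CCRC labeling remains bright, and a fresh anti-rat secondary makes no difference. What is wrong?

The likeliest problem is salt. CCRC protocols often use 500 mM NaCl, which can weaken LM and JIM binding. If yours does, wash these slides and dilute their secondary in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl. Sensitivity may vary by antibody, so compare both buffers on adjacent sections, with no-primary controls. Leave the CCRC buffer unchanged.

If that fails, or you already use ordinary PBS:

1. Check the secondary's specificity. Many LM and JIM antibodies are rat IgM, and JIM7 is IgA. Replace an Fc gamma specific one with anti-rat IgG (H+L), or preferably an isotype match.
2. The primaries may be too dilute or degraded. Try fresh aliquots at 1:5 and 1:10 overnight at 4 °C in a sealed humid box.
3. Pectin can mask hemicellulose epitopes. For those, try sodium carbonate followed by pectate lyase.

To separate these quickly, run IgG antibody LM5 beside IgM antibody LM19 on known positive tissue in low salt. If only LM5 works, suspect the secondary. If both fail, test dilution.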